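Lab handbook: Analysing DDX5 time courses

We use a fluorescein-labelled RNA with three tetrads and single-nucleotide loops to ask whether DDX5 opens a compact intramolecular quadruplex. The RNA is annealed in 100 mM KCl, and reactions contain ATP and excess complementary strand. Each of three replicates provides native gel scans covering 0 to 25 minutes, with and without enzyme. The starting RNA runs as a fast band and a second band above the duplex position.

The band above the duplex position is present before enzyme is added, so it cannot be bound DDX5. It is probably intermolecular quadruplex, which could supply all the duplex while the compact fold remains shut.

1. Identify the bands using folded RNA alone, a duplex marker and RNA annealed in lithium. Intramolecular quadruplex (M) usually leads, followed by duplex (D) and intermolecular quadruplex (H). Lithium supports quadruplexes poorly, so H should fade.
2. Integrate every RNA band, including those in control and time-zero lanes. Set T = M + D + H, adding any other species. Leaving H out inflates apparent unfolding.
3. Plot m = M/T, d = D/T and h = H/T over time for both conditions. These fractions correct for loading and show which pool is emptying.
4. Calculate U(t) = 1 − m(t)/m(0), and the equivalent for h. This is the essential step, because duplex looks the same whatever its source, even after control subtraction.
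5. Test across replicates whether m declines, and whether it declines more with DDX5. The complementary strand can capture some RNA unaided. Record a flat m as "no detectable intramolecular unfolding".
6. Fit each declining fraction to f(t) = c + A·exp(−kt). Record the apparent rate k with the starting abundance, so readers know how much RNA it describes.
7. Compare the gain in d with each separate loss, in both size and rate, to identify its source. The combined losses always equal the gain, so that agreement proves nothing.
8. If m is flat, assay a less stable, two-tetrad substrate to confirm that the enzyme works.

Evidence for selective unfolding is narrow, so let these measurements decide what DDX5 does. Remember that RNA refolding before capture goes unseen, and that band losses show only net change if the folded forms interconvert.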